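Within a day of amputation, wound tissue covers the stump of a tadpole's tail and reseals the notochord, its poorly permeable central rod. RNA staining that was strong in the freshly opened rod becomes faint, even if the RNA remains, because the reagents no longer enter easily. More generally, whether a specimen is open or sealed can govern its response to anything applied from outside.

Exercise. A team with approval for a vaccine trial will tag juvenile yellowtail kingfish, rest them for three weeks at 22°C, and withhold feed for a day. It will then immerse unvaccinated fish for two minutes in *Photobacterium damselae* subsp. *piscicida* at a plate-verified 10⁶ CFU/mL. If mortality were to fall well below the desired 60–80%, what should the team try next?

Solution. After the rest period these animals will have closed surfaces, and a closed surface can make a vulnerable interior appear unaffected. The healed fish resembles the healed stump, with bacteria in place of staining reagents. Poor entry, although only probable in the fish, would understate their susceptibility and tempt the team to blame the dose.

Raising it is unlikely to work, as intact kingfish die infrequently and unpredictably even at 10⁷ CFU/mL. What makes mortality dose-dependent is a small, uniform opening. Once wounding is approved, the team should anesthetize each fish, make one 1–2 mm scalpel cut on the tail, and immerse it promptly. It should repeat the pilot in tenfold steps from 10⁴ to 10⁷ CFU/mL, with about 20 fish per dose across two tanks. Uninjured tankmates are rarely infected, so the final trial can mix marked groups, with wounded, sterile-bath controls in shared and separate water to distinguish transmission from handling losses.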